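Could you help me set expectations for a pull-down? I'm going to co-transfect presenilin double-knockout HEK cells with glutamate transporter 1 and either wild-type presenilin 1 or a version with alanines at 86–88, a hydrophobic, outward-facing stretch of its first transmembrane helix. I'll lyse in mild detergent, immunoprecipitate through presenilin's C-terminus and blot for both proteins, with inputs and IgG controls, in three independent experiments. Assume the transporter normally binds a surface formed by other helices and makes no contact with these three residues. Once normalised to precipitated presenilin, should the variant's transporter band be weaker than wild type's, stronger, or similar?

Since residues 86–88 make no contact with the transporter, replacing them could weaken binding only indirectly. The main possibility is altered folding, particularly because this stretch includes proline 88, whose replacement could change the first helix's shape. To reduce recovery appreciably, however, that change would have to distort a surface built from other helices or divert much of the protein away from the transporter. Alanine suits a transmembrane helix, and outward-facing positions contribute little to core packing, so a local adjustment is more likely than general misfolding.

A second consideration is processing. The C-terminal antibody captures both full-length presenilin and its C-terminal fragment, so altered endoproteolysis could skew a ratio based on only one band. Mild detergent should keep the fragments associated, and transfected presenilin usually remains substantially full-length. Counting both species and comparing their proportions in the inputs deals with this. Modest differences in expression are largely absorbed by the normalisation.

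The variant's normalised transporter band should therefore be similar to wild type's, with both clearly above the IgG controls. Quantify transporter monomer and oligomer bands consistently, and check that transporter inputs are comparable.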